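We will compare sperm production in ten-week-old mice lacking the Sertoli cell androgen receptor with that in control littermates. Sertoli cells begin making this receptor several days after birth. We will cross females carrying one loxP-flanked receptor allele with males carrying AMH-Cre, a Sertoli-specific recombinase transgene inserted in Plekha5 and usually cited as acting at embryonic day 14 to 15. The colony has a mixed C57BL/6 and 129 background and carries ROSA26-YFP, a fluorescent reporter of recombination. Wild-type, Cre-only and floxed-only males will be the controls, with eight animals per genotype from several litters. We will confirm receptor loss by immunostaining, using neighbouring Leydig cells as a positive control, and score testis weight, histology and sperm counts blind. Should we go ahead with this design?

Cre starts acting before birth, whereas Sertoli cells only begin making androgen receptor afterwards. Does that gap matter? Excision is permanent and passes to every daughter cell as the Sertoli population expands, so the gene should be gone before it is needed. There will be no store of receptor protein left to decay. Even if recombination began a few days earlier or later than usually cited, the outcome at ten weeks should be the same.

Could recombination in a parent's germline produce a whole-body knockout? The receptor gene is X-linked, so sons receive their only copy from the mother, while Cre comes from the father. The floxed allele and Cre therefore first meet in the embryo. With fathers carrying one copy of the transgene, the cross yields all four male genotypes. Stray recombination could affect the YFP reporter independently, but receptor loss is being checked by immunostaining, with Leydig cells showing that the stain works and that deletion is not general.

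What about the insertion in Plekha5, or months of Cre expression in Sertoli cells? Either might affect the testis in its own right, but Cre-only males share both exposures. Floxed-only males likewise reveal any effect of the loxP sites. The mixed background will keep segregating and add variation, although littermates from several litters spread it across genotypes. Losing this receptor arrests spermatogenesis in meiosis, an effect far larger than ordinary strain variation, so eight per group should be ample.

Could the testis adapt, or unrecombined cells take over? Sertoli cells stop dividing at around two to three weeks, leaving little opportunity for replacement, and surviving receptor-positive patches would show in the sections. Any hormonal or Leydig cell response would be a consequence of the deletion being studied. By ten weeks, the controls will have completed their first wave of spermatogenesis and have sperm to count.

I am confident that the design answers the question, and I would go ahead with it as it stands.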